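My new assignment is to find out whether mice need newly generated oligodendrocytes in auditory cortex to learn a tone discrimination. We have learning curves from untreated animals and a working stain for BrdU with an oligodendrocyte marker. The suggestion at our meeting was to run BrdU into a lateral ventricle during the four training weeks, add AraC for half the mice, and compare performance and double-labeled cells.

Oligodendrocyte precursors divide within the cortex itself, so that is where the drugs must act. Ventricular BrdU and AraC mainly affect periventricular progenitors in rats, probably because clearance outpaces penetration. The support for this is thin and gives me no distance for mice, but I'll assume a miss until I've checked.

First I need a label that arrives independently of the cannula. Every mouse will get intraperitoneal BrdU daily during treatment, at the lowest dose giving reliable counts without impairing growth. This samples only some divisions, which is adequate for comparing groups.

More importantly, I need proof of cortical suppression before training anyone. Otherwise, intact learning might just mean intact precursors. I'll pilot pumps containing only AraC or vehicle and calculate 1 − (AraC mean ÷ vehicle mean) separately for auditory cortex and a periventricular region.

Reductions at both sites let me begin. No reduction anywhere sends me back to delivery and dose. A purely periventricular reduction means trying cortical infusion, validated afresh, or reconsidering the target.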